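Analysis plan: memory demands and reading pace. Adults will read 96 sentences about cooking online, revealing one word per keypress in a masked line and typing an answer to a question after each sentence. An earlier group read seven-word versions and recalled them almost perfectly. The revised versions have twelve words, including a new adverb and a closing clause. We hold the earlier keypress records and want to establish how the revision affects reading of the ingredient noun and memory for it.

Each latency reflects both the word being read and the pace adopted for the sentence. Because the mask shows how much is coming, even early words can respond to later additions. We expect shared words to be roughly a quarter faster in the longer versions, despite harder recall. Treating those words as a fixed baseline would misattribute a sentence-wide shift to processing of the noun.

1. We will randomly assign new participants to short or long versions. The earlier records will inform planning only, since they differ in recruitment as well as length. Any other manipulation will be compared at equal total length. This step matters most.

2. Both arms will have the same trial count, fillers and probe mix, with questions confined to shared material. Readers speed up most on words that are never queried, although this effect is much smaller than that of length.

3. For shared words, we will fit log(RT) ~ length * trial + (1 | participant) + (1 | item), adding supported random slopes. Trial will be standardized, with short coded −0.5 and long +0.5. We will convert the length coefficient b to 100 × (exp(b) − 1) percent and report its interval, both for the noun and for all shared words.

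4. We will refit without formerly final words and words immediately following an insertion. A surviving difference cannot be put down solely to relocated wrap-up or the immediate effect of an insertion.

5. We will fit the logistic mixed model correct ~ length * trial + (1 | participant) + (1 | item). Acceleration with improving recall will suggest learning, whereas acceleration with deteriorating recall will suggest disengagement.

The anticipated size rests on limited, nonrandomized evidence, so our estimate will replace it. We will not extend conclusions to mixed-length lists, eye-tracking, verbatim recall or additions that complicate parsing. Whether preview causes the speedup remains untested and would require a further condition that conceals length.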